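How could using less of a sample reveal more? It happens when sheep nasal swabs are tested for a respiratory bacterium by PCR. Even purified extracts contain something, possibly abundant background DNA, that holds back amplification. A tenfold dilution can therefore expose carriers that the undiluted test misses.

Consider also an enzyme assay for oxidised glutathione in blood. A protective reagent is first washed out with dichloromethane, and the samples then read low against unwashed standards, probably because a little solvent stays behind and slows the enzyme.

In each case the target has company that hinders its detection, and the second suggests that our own helpful additions can supply it. That brings me to your proposal.

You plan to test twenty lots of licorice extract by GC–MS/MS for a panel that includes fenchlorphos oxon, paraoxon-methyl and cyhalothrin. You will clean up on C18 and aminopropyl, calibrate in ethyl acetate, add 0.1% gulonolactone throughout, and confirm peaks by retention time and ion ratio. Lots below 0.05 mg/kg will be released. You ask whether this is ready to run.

Your samples will contain much that your standards lack, and when such extras reduce a response, the shortfall looks just like a smaller amount. Your cartridges, like the swab purification, will let some through. Your protectant, like the dichloromethane, is added for good reason but may have a cost. You could release a lot that exceeds the limit, with its ion ratios in perfect order. Don't simply borrow the dilution remedy, since you may have little sensitivity to spare.

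Although oxons are expected to read high, your two can read about half their true level in herbal extract, even when the solvent standards also contain gulonolactone. Protectant and matrix together may be responsible, while cyhalothrin benefits from the same additive. The evidence comes from another preparation, so please test licorice first.

Prepare solvent standards, post-cleanup spikes and pre-extraction spikes around 0.05 mg/kg, in triplicate, with and without protectant. Low post-cleanup spikes would locate the trouble in the measurement. For those analytes, try protectant-free injection or matrix-matched calibration, and start on the lots once an independent spike at the limit recovers 70–120%.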